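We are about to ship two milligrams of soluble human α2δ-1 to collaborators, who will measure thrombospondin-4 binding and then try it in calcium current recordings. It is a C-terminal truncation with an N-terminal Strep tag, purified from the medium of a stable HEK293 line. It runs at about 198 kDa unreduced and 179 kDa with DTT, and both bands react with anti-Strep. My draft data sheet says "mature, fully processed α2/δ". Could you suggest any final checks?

A data sheet sent today would probably describe a mostly uncleaved protein as fully processed, and your collaborators would interpret their recordings accordingly. This kind of construct can fall by around 20 kDa on reduction without shedding anything. The effect is unexplained and happens to resemble loss of δ. Your Strep blot cannot distinguish the possibilities, because both α2 and the uncut chain carry the N-terminus.

Here is what I would do, with most effort on steps 2 and 4.

1. Work out the δ mass for your construct. Expect approximately 11 kDa before adding glycans.
2. Obtain an antibody that recognises the part of δ you have retained, and blot this batch with and without DTT. Reactivity at 179 kDa would show that the band contains uncleaved protein.
3. Use a gradient gel and keep the dye front on it. Look for free δ in the region of 25 kDa or somewhat below, as yours is untagged. If it is faint and the upper signal is strong, processing is minor.
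4. Submit paired aliquots for linear-mode MALDI-TOF with sinapinic acid. Treat one with 10 mM DTT overnight at 4 °C, and desalt both. Nearly identical masses argue for one chain, while the loss calculated in step 1 argues for two. Glycosylation rules out using the sequence mass as your baseline.
5. Read the results together. Should they conflict, redo the reduction on denatured protein in case δ remained tethered. Neither assay gives an accurate cleaved fraction.

If the parcel must leave first, list both apparent sizes and write, "These sizes do not establish processing. The protein is probably mostly uncleaved, possibly with a minor cleaved fraction, pending direct tests." That expectation rests only on similar human and porcine constructs.

Tell your collaborators that uncleaved material still binds thrombospondin-4, but may not reproduce the mature subunit's effects on channels.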